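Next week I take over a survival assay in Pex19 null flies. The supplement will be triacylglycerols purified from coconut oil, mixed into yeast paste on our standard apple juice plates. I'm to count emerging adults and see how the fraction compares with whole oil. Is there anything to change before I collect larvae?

Our plates contain nipagin, which masks rescue in these mutants when the supplement is synthetic C12:0 or C14:0 triacylglycerol. My material is purified from coconut oil, though, and that fraction rescues with nipagin present, as does the whole oil. I have no reason to request special agar.

I'll compare both supplements with plain-fed mutants on one batch of plates, give healthy flies the same diets, and note the medium with my counts. I'm using the standard plates as planned.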